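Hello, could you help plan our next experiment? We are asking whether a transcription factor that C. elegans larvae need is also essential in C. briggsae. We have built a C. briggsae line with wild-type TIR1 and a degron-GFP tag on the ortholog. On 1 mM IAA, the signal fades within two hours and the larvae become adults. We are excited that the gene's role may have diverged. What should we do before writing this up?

Your claim rests on a negative, so first see whether it survives a change of auxin. In C. elegans, IAA and K-NAA can produce different outcomes for one protein, even arrest versus none. Fading GFP does not tell you which will give the stronger phenotype. That knowledge comes from only a few targets, and you will have to check whether it extends to C. briggsae.

Begin by confirming that your TIR1-only parent tolerates each compound at 4 mM, the starting dose used in C. elegans. Your present IAA dose could miss a defect.

Next, raise both the parent and the tagged line on 4 mM IAA, an equal-ethanol control, 4 mM K-NAA, and unsupplemented agar. Follow 100 or more synchronized larvae per treatment for four days, staging them daily and examining adult gonads. Verify depletion across several tissues after two hours or longer.

Repeatable arrest with either compound, alongside healthy controls, means the requirement is conserved. If both remove the signal without disturbing development, make a null allele before claiming divergence.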